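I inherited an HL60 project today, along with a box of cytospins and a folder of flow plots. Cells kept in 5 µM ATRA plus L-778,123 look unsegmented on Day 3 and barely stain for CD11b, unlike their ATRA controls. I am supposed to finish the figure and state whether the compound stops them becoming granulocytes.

I can't write that legend yet, because this drug suppresses both features even in differentiating cells. My verdict has to come from Day 3 RT-qPCR for ITGAM, ITGB2 and JAML, with a reference I've checked. If they track the ATRA control, far above untreated and compound-only cultures, I'll report ongoing differentiation. Only failed induction in living cells would justify "blocked."

I also need functional confirmation, so I'll remove both agents from sister flasks after 24 hours and look for surface CD11b and respiratory burst two days later. I expect those nuclei to remain unsegmented.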